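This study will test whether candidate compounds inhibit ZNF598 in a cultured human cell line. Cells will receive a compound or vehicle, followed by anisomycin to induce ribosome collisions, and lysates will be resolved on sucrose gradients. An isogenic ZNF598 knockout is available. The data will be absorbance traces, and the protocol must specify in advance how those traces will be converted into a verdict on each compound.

The customary endpoint, disappearance of halfmers, can make a real inhibitor look inactive, because halfmers can persist in anisomycin-treated human cells lacking ZNF598. Our endpoint will be suppression of the shift from polysomes into 60S and 80S, judged against the knockout.

**Samples.** Wild-type cells with vehicle, wild-type cells with compound, and knockout cells with vehicle will undergo a time course in 500 nM anisomycin. Every arm will have a matching sample without anisomycin.

**Separation.** Gradients will contain 10–50% sucrose, 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide. They will run at 36,000 rpm in an SW-41Ti rotor for 3 hours at 4°C.

**Measurements.** We will quantify polysomes, 80S and 60S, defining Δ as the change from the matching sample. Halfmers will be tabulated separately. Differences between baseline profiles will prompt an elongation assay, using a 2 µM harringtonine time course and then 7.5 µg/ml puromycin for 15 minutes.

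**Signal selection.** A signal will qualify only if its Δ clearly separates wild type from knockout. We will look for a reduced polysome fall and reduced 60S and 80S rises, without requiring their abolition. The 80S peak will be excluded if it does not discriminate. Any conclusion resting on one signal will first require triplicate control comparisons, with and without anisomycin, at a piloted time. If nothing qualifies, we will revise dose and timing or adopt a poly(A) stalling reporter.

**Summary.** We will provisionally average 100 × (Δwild type − Δcompound)/(Δwild type − Δknockout) over qualifying signals. Because this index is unvalidated, we will show the individual changes and will not assume it is proportional to inhibition.

**Decision.** Each compound will also be tested in the knockout. An effect that disappears there requires ZNF598, although it could act upstream by altering ribosome traffic. Compounds that move the qualifying signals toward knockout values and pass this test will advance regardless of remaining halfmers.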